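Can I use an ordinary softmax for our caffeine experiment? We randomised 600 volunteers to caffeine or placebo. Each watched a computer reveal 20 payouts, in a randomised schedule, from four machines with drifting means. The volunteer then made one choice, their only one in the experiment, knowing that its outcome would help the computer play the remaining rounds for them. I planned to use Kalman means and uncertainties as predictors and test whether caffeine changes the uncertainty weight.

Yes, that model suits your design.

Extra care is needed when people make long series of their own choices. They tend to repeat selections from several trials back, and since those options are the better known ones, repetition can imitate uncertainty avoidance and distort a drug effect. That calls for a decaying choice trace with its own treatment shifts. Your volunteers chose only once, however, so they had no earlier choices to repeat. The trace would be zero for every machine.

Go ahead and run the Kalman filter over the payouts each person watched, taking the final mean μ and standard deviation σ for each machine. Fit P(i) ∝ exp[β(μ_i + φσ_i)], allowing both β and φ to differ by group, so that noisier choosing is not confused with altered exploration. With one response per person, estimate these at group level.

Check that your schedules vary μ and σ independently enough to recover both parameters in simulation. Then report the caffeine difference in φ with its interval.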